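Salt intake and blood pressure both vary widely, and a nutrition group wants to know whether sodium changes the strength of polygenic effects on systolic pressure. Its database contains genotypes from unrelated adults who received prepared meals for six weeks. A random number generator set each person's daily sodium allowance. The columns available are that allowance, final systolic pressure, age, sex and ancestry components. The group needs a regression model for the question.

Most analysts would first build an interaction polygenic score and multiply it by the recorded sodium allowance. Writing down how the data arise shows that this is correct here.

Let Y be pressure, E the allowance and Gⱼ the dosage of variant j. If each variant's effect changes linearly with sodium, that effect is aⱼ + bⱼE. Summing over variants, and leaving covariates aside, gives:

Y = ΣaⱼGⱼ + cE + (ΣbⱼGⱼ)×E + ε

Modification therefore appears as a weighted genotype sum multiplied by E.

Could this product predict Y because the interaction runs backwards? It could if E were a heritable trait containing g×Y, with g a genetic value. The estimated interaction score would track g, leaving roughly g²×Y inside the product. That situation calls for replacing E in the product with its additive polygenic score and testing both directions.

Here, however, the equation for the exposure is simply E = a random draw. Neither genotype nor pressure enters it, so it has no g×Y term. A polygenic score for the allowance would be noise, and substituting it would discard the signal. The ordinary procedure follows.

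1. Standardize Y and E, and divide participants 80:20 into discovery and target sets.
2. Estimate the weights in discovery from Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates, using age, sex and ancestry components.
3. Form S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ in the target set, and standardize them.
4. Fit Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×E) + covariates + ε.
5. Test β₄ = 0 with robust standard errors, because the spread of pressure may differ across allowances.

Evidence that β₄ differs from zero indicates that assigned sodium modifies polygenic effects on pressure. No reverse analysis is needed, since pressure cannot have influenced the draw.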